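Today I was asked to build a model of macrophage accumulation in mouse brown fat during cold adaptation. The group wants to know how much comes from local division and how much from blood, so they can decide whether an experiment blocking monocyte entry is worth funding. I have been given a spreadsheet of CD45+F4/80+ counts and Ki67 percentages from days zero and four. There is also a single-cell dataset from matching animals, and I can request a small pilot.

My model needs a macrophage division term, and this spreadsheet cannot supply one. Cold expands monocyte-derived dendritic cells, which also carry F4/80. If I credit their cycling to macrophages, I will overestimate local production and could advise against the very experiment we need. Monocyte fate mapping alone would not rescue me, since both cell types can inherit the label.

How wrong could I be? Suppose dendritic cells were a quarter of the gate and cycled at 30%, with macrophages cycling at 2%. The gate would read 9%, and five-sixths of that would be dendritic. Identity has to come first.

1. I will overlay Adgre1, the F4/80 gene, with Mki67, Top2a and Birc5 in the single-cell data. I will distinguish monocyte-derived dendritic cells by Cd209a and Itgam, type 1 dendritic cells by high Irf8, resident macrophages by Folr2 and Mrc1, and lipid-handling macrophages by Trem2 and Gpnmb.

2. I will request a pilot panel that removes eosinophils and monocytes, takes CD64+MerTK+ cells as macrophages, and finds CD11c+MHCII+ dendritic cells in what remains. CD11b and CD209a will mark the monocyte-derived subset. MHCII alone would also catch resident macrophages.

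3. For each condition, I need every subset's count per depot, gate share w and cycling fraction p. I can then rebuild the pooled value as P = Σ(w × p) and assign each subset its contribution, w × p / P.

4. I will back-gate cycling events onto those markers and confirm with two hours of EdU around days three to four. Cold-induced macrophage division enters the model only if labelling rises without the dendritic cells.

I expect recruitment to dominate, but that is inferred from narrow transcript evidence and has not been traced. For now, I will relabel the spreadsheet "F4/80+ myeloid cells" and tell the group that it gives no reason to drop the blocking experiment.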